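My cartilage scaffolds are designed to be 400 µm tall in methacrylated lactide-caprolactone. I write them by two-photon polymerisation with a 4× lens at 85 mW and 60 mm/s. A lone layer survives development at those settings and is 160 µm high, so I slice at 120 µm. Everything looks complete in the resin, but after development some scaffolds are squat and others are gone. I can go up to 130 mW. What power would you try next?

I would stay at 85 mW and slice much more finely. Your lone layer survives, so the first suspect is the bond between layers. Its height can exaggerate the workable spacing around fivefold, probably because only the middle of each layer cures firmly. Turning up the power tends to add height without making such stacks sound, and slowing down is unlikely to help.

Print 100 × 100 × 400 µm blocks sliced at 10–120 µm in 10 µm increments. Include neighbouring powers and several speeds that lone layers tolerate, leaving your hatch distance and glass preparation unchanged. Develop them like scaffolds, view them from the side, and plot actual height divided by intended height against slice distance.

Use the coarsest slicing that dependably preserves both shape and height. It may be near 30 µm, though that is a loose guide which your blocks must confirm. If intact blocks overshoot, suspect overcuring. Offset the extra layers with the fastest scan that still gives good blocks, then image a scaffold before and after development to verify that its struts hold.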